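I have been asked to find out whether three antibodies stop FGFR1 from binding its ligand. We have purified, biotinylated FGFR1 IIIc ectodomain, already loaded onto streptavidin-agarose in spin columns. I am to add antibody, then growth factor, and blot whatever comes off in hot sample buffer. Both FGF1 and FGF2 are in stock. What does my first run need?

It needs FGF2, even though that is the more basic protein. FGF1 can stick strongly to streptavidin-agarose itself, and hot sample buffer would release that material too, making a good blocking antibody look weak. I will start with 5 µg FGF2 per column for an hour at 4°C, then wash with buffer containing 0.3% Nonidet P-40, followed by PBS. A column without receptor gets identical treatment. The evidence for these conditions is limited, so I must see much less ligand in that blank before subtracting it and ranking the antibodies.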